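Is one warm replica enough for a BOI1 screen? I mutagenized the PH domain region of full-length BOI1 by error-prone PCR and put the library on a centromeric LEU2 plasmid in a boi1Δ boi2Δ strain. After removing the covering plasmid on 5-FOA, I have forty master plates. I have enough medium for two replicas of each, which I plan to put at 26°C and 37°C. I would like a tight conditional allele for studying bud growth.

Best answer: If you can afford only one warm replica for full-length Boi1, put it at 35°C. Better still, pour forty more plates and use 26°C, 35°C, and 37°C.

The hottest plate is not necessarily the hardest test. Mutations near Boi1's predicted lipid pocket can stop growth at 35°C while allowing fairly good growth at 37°C, possibly because hotter cells contain more PI(4,5)P2 to offset weak binding. Your plan would score those colonies as healthy, and they would never reach a retest.

Score at two days, keeping colonies that grow at 26°C but fail on any warm replica. Spot them next to wild type at 26, 30, 35, and 37°C, and measure the real incubator temperatures. If one recovers at 37°C, repeat the test instead of writing it off. Do your bud growth experiments wherever that allele grows worst.

The case for 35°C rests on a few alleles in one background, so check it in your strain. For another gene or a truncated construct, test both warm temperatures.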